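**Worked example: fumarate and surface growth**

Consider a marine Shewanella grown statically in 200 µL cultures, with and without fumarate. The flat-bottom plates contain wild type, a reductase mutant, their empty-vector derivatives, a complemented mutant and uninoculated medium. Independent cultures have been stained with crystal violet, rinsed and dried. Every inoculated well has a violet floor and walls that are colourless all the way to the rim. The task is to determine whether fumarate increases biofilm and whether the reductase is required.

Dissolve the stain in each well in a single extraction and compare the totals. The appearance of these wells justifies the ordinary procedure.

Totals become misleading when a heavy ring forms where the medium meets the air. An empty vector can enlarge that ring, and its dye can swamp a response confined to the oxygen-poor floor. Under those conditions the two regions need separate assessment. Here the walls are colourless in every strain and treatment, including the plasmid carriers. The total already represents the floor, and dividing the extraction would only add handling error.

1. Add 250 µL of 30% acetic acid to every well, including the stained medium-only blanks.
2. Cover the plates and leave them for 15 minutes. Check that the dye has dissolved, then mix.
3. Transfer 100 µL from each well to a clean plate and read at 590 nm. Dilute any sample that exceeds the reader's linear range, keeping the reading volume constant.
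4. Subtract the matching blank and multiply by any dilution factor. Extraction volumes are equal, so the corrected values can be compared directly.
5. Average replicate wells within each independent culture. Divide the value with fumarate by the value without it, and report that ratio with its uncertainty across cultures.
6. Compare the ratios of plasmid-free wild type and mutant to test the gene's role. Compare each with its empty-vector derivative to detect a shift caused by the vector or selection.
7. Compare the complemented mutant with the empty-vector mutant. Confirm restored respiration independently by measuring its product, succinate.

An increase that disappears on deletion and returns on complementation supports a role for the reductase. If totals stay level, report that no increase was detected within the precision of the assay.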